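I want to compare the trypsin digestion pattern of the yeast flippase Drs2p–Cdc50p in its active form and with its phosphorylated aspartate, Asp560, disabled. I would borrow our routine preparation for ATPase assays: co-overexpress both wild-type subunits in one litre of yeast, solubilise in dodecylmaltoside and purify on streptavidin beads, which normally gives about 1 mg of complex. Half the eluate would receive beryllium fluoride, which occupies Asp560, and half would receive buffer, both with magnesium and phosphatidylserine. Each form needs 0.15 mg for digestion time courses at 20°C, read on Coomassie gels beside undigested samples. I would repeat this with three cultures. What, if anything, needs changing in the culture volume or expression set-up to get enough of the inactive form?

The inactive form here is made after purification, by adding beryllium fluoride to wild-type protein. The yeast never have to express a disabled pump, so there is no mutant yield or folding problem to allow for, and my usual yield applies to both forms.

One litre gives about 1 mg, or 0.5 mg per half. I need 0.15 mg per form, leaving a margin of more than threefold. Even a preparation at half the normal yield would supply 0.25 mg each, and each of the three cultures provides its own pair.

Is that enough to see the result? Coomassie registers the protein mass in each fragment. At around 5 µg per lane, 0.15 mg covers thirty lanes, ample for a time course and undigested samples. Very small or fleeting fragments may be missed, but a larger culture wouldn't change that.

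Could I have enough protein but fail to convert it? Beryllium fluoride binds at the aspartate as a phosphate mimic and needs magnesium, which is present. Half a milligram of a roughly 200 kDa complex is only about 2.5 nmol, so ordinary working concentrations will be in large excess. Binding is non-covalent, but my plan has no removal step before digestion. The preparation is also the one used for ATPase assays, so I expect the site to be competent.

Could the patterns differ for some other reason? Both halves share the same eluate, detergent, magnesium and phosphatidylserine, and the undigested lanes will show existing breakdown. Trypsin has no phosphorylated intermediate for the inhibitor to mimic. Beryllium fluoride should hold the pump in an E2P-like conformation, while the buffer half, without ATP, is uninhibited by it but not cycling. Any difference therefore reflects the free enzyme versus the enzyme with Asp560 occupied, which is the comparison I have set up and needs no extra material.

Nothing needs changing in the culture volume or expression set-up. I'll grow the three one-litre wild-type cultures and split each eluate as planned.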